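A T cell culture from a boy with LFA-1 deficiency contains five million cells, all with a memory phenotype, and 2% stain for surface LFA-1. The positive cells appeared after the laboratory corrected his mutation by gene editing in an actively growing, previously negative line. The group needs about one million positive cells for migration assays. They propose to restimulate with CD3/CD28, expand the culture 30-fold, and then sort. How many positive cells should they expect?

Begin with how the final percentage arises. Let N be the starting cell number and f the positive fraction. The flask holds fN positive cells and (1 − f)N negative cells.

Let their net fold expansions, including death, be R and D. At harvest there are fNR positives and (1 − f)ND negatives. Dividing the positives by the total cancels N and gives the final fraction:

fR / (fR + (1 − f)D).

Next, decide how R compares with D. They can differ greatly when the positives are rare natural revertants from a patient's memory pool. Such cells can fail to divide on stimulation, possibly because of prolonged expansion in the body, while deficient cells grow normally. They then virtually vanish from the line and have to be studied uncultured.

Here, the positives were made by editing a line that was already growing. They come from the same dividing population as their negative neighbors and have no separate history in the patient. Deficient T cells also expand normally under this stimulation, so correction should bring no large advantage. It is reasonable to take R as roughly equal to D.

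With R = D, the expansion factor cancels, leaving f / (f + 1 − f), which is simply f. The culture should stay near 2% positive.

Now insert the numbers. The starting positive count is 0.02 × 5 million, or 100,000. A 30-fold expansion gives 150 million cells, of which about 3 million should be positive.

Finally, allow for sorting losses. If the group budgets for recovering half, they will have about 1.5 million positive cells, which exceeds their requirement.

They should go ahead as proposed. They can restimulate, expand, do the usual count and stain at harvest, and sort, keeping the negative fraction as a comparison for the migration assays.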